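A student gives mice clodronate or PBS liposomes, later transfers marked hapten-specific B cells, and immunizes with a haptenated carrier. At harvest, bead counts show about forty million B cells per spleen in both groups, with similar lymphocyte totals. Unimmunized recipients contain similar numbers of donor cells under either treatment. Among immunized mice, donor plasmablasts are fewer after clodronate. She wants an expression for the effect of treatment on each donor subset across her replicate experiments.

Begin with how a count is obtained. The cytometer samples cells and beads in the same proportion, so for any population:

N = (cell events ÷ bead events) × beads added ÷ fraction of spleen stained.

Write B for the total B cell count and f for a donor subset's frequency among B cells. Then N = B × f, and comparing treated mice (t) with controls (c) gives:

Nt/Nc = (Bt/Bc) × (ft/fc).

Trouble arises when clodronate shrinks the whole pool and donor cells shrink with it. The factor Bt/Bc then lowers every subset, imitating failed priming. In that case one compares f and reports the fall in B separately.

Here, both groups have about forty million B cells. Thus Bt/Bc is approximately one, and:

Nt/Nc ≈ ft/fc.

There is no general loss to remove. The unimmunized recipients also indicate that the donor populations available to respond were alike. The student should use ordinary counts per spleen, as follows.

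First, she plots the lymphocyte and B cell totals to document their similarity, with CD138-positive, CD19-low plasmablasts included in the B cell gate.

Second, she calculates N for donor plasmablasts, germinal centre cells and memory cells in each mouse.

Third, she fits log N against treatment, with experiment as a blocking factor. Because a difference of logarithms is the logarithm of a ratio, back-transforming the treatment coefficient gives the fold effect she wants.

Fourth, she calculates 100 × subset count ÷ all donor cells and plots both measures mouse by mouse. A lower plasmablast share would support a selective effect, while unchanged shares would suggest an evenly reduced response.

Her plasmablast reduction can therefore be read at face value. Whether clodronate shrinks the pool varies between laboratories and is not well established, so anyone repeating the work should measure B again before dropping that factor.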